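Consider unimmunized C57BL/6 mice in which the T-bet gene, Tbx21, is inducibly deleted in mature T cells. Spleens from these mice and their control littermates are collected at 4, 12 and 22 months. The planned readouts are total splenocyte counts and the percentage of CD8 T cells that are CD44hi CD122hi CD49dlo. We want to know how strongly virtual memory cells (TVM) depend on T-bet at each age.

Start with what the cytometer counts. Both Ly49− TVM and Ly49+ CD8 regulatory T cells (Tregs) carry these markers. If V and R are their frequencies among CD8 cells, the gate reports G = V + R.

Define the Ly49+ share as f = R/G. Then V = G × (1 − f), and comparing knockout (KO) with control gives:

V(KO)/V(control) = [G(KO)/G(control)] × [(1 − f(KO))/(1 − f(control))].

The raw gate ratio is therefore correct only when f is equal in both groups. That is unlikely here, because TVM evidently need T-bet while Tregs do not appear to. Deletion raises f and hides part of the loss. If, hypothetically, G halved while f rose from 0.4 to 0.8, only one sixth of TVM would remain.

Age also changes f, since Tregs peak around 10–12 months and then decline while TVM keep accumulating. No constant correction works, so f must be measured in each mouse:

1. Give anti-Ly49C/F/I/H (14B11) a separate channel. Add Ly49A and Ly49G2 for stricter exclusion.
2. Select live singlet CD3+ CD8β+ lymphocytes, then CD44hi, then CD122hi CD49dlo, to obtain G.
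3. Obtain f by splitting this gate, with naive CD8 cells defining negative staining and NK cells showing positive staining.
4. Calculate V and R, and multiply each, as a proportion, by the CD8 count to get cells per spleen.
5. Confirm Helios enrichment among Ly49+ cells in a fixed aliquot. Foxp3 will not identify them, and Helios− cells make R an imperfect Treg count.
6. Inspect CD122 intensity, since dimmer knockout cells could slip out of the gate.

Allow more mice at 22 months, when variation is wide. This reasoning may not extend to germline knockouts. Findings also differ among laboratories, so plot f by age and genotype to test the premise in your colony.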